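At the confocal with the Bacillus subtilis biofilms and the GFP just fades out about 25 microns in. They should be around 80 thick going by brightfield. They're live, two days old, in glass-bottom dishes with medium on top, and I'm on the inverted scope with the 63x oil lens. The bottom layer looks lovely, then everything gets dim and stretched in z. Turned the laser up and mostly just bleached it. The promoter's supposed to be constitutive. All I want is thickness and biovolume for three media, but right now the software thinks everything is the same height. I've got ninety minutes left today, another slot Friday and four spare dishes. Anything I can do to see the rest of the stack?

Switch to a water immersion objective, ideally a 40x with its collar set for your dish's glass, usually 0.17 mm. Dimming with z stretching is classic spherical aberration from focusing an oil lens into water, and more laser won't fix it. Silicone immersion is also good. Failing those, a 20x dry lens should give usable thickness, though you must multiply z distances by roughly 1.33 and biovolume will be cruder.

On a fresh field, drop the laser back, open the pinhole to 1.5 Airy units and take 1 to 2 µm steps through 120 µm. Check in side view that you reach empty medium.

If it still fades, stain one spare dish with a red nucleic acid dye such as SYTO 62, at about 5 µM for 20 to 30 minutes. Start that now if you have some. Dye signal above the GFP means those cells have little fluorescent GFP, which happens even with constitutive promoters, so measure from the dye. If both fade together, suspect scattering and increase gain with depth.

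Use today to settle the method, then collect at least five fields per dish on Friday with identical settings and age-matched biofilms. Don't quantify the truncated stacks. If the top stays invisible, report thickness from corrected brightfield focus positions, and biovolume only for a stated depth.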